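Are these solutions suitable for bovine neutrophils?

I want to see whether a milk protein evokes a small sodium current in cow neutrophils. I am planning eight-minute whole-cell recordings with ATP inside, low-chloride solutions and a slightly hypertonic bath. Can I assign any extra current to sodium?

Best answer: No. Mouse and human neutrophils develop a "swelling-activated" anion current within minutes of break-in despite slight hypertonicity, and even gluconate is about one-sixth as permeant as chloride. Don't assume cow cells escape it.

Use amphotericin perforated patch, which keeps that current essentially absent in the established preparations. If you need dialysis, use gluconate on both sides, keep pipette ionic strength at 154 mM and add 100 µM NPPB to the bath. NPPB inhibits the current in chloride, but only working experience supports it in gluconate. Verify that it spares your sodium current, then record with it throughout.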